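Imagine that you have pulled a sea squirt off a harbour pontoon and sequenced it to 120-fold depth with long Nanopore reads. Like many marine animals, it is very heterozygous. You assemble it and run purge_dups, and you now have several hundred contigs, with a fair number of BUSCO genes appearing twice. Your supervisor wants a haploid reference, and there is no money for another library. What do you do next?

You might purge again and join the pieces. But divergent alleles broke those contigs during assembly, so change what the assembler sees. Map your reads uniquely against everything, including the spare allelic contigs that purge_dups flagged. Throw out reads belonging to those haplotigs and assemble afresh, provided half your depth is enough. Go round again, adjusting the coverage cutoffs, until none are flagged. Then ask which round best combines long contigs with few duplicated BUSCOs without losing genes. It may be an early one. Experience with this is limited, so check that you beat your once-purged draft.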